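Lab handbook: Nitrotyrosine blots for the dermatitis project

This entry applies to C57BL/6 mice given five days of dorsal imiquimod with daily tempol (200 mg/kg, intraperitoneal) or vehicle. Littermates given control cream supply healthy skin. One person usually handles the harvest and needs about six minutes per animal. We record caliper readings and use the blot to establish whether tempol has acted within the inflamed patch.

1. Set each euthanasia for 30 minutes after a final injection. Tempol's suppression of 3-nitrotyrosine is evident by then but disappears by 24 hours, even when the skin improves.
2. Take caliper readings before that injection, so that acute dosing cannot affect them.
3. Inject mice six minutes apart in batches of four, alternating tempol and vehicle and matching time since cream. Snap-freeze skin on excision. This keeps the intervals equal.
4. Reserve additional tempol and vehicle mice for 24 hours if persistence matters. A negative result there does not mean that treatment failed.
5. Extract in 2% SDS with protease inhibitors, load about 50 µg of protein, and normalize the full lane to GAPDH, because the modification occurs on many proteins.
6. Check that diseased vehicle skin exceeds healthy skin, since there must be an increase to suppress. Then compare treatments at each time.
7. Record the interval on the figure. Timing evidence is thin, so test more intervals before calling 30 minutes the peak.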